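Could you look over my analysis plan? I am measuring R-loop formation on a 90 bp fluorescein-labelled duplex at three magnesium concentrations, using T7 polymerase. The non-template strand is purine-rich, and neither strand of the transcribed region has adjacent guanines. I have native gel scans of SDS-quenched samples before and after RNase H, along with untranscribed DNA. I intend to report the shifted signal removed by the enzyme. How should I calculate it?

Without adjacent guanines, your transcribed region lacks the tracts needed for a stable G-quadruplex. That matters because a quadruplex in the displaced strand, especially one with short loops, can help R-loops survive mild RNase H treatment and escape counting. Evidence for that protection varies between laboratories, and your sequence gives no reason to expect it.

Go ahead as planned. Divide shifted signal by total DNA signal in each lane, subtract the digested fraction from the undigested fraction, and multiply by 100. Confirm with an ordinary time course that digestion reaches completion.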